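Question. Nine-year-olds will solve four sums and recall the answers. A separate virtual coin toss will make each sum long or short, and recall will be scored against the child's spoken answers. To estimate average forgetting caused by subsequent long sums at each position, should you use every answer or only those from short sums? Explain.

Model answer. Miscalculation will not pass for forgetting, because children are scored against their own responses. A subtler issue is that the items differ in a second way that affects the score, which biases a comparison if the easier kind collects on one side. Children recall long-sum answers worse, and a fixed mix of lengths gives those answers the shorter delays, masking forgetting.

Here, however, the tosses are independent. An answer's own length says nothing about the lengths after it, so every delay group is expected to contain half long-sum answers. Discarding them would sacrifice half the data without removing any bias.

Use every answer, and compare recall by the number of subsequent long sums within each position, allowing for repeated observations from each child.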